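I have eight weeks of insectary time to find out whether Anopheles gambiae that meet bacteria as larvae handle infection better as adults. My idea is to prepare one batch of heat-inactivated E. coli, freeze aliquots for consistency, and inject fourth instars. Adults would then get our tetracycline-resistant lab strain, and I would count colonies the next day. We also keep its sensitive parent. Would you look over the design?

Use the sensitive parent alive as your main treatment. Inactivated cells are likely to do no more than the needle wound, so you could spend eight weeks missing a real effect. With live cells, expect adult loads to fall by more than half, and further in males than females. The stimulus apparently has to outlast metamorphosis.

Grow the parent overnight in LB at 37°C, adjust to an OD600 near 5, and inject 69 nL fresh into the mesothorax of early fourth instars. Plate each inoculum and adjust toward 34,000 colony-forming units per larva.

Alongside, run untreated larvae, sterile LB, killed culture (95°C, 10 minutes), and 1 µm carboxylate-modified microspheres (0.2% solids in PBS). Evidence for persistence is limited, but protection from beads and not from dead cells would support it.

Challenge five-day-old adults with a similar dose of the resistant strain. Plate individuals on tetracycline 24 hours later, which excludes the larval strain. Check carryover by plating unchallenged adults without antibiotic. Complete three independent trials with at least ten adults per treatment and sex, and test treatment, sex and their interaction.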